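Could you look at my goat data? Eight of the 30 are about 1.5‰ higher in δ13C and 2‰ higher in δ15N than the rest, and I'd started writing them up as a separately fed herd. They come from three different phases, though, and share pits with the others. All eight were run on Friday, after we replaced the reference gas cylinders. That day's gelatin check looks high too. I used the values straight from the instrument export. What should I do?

Hold the separate herd interpretation. This is very probably a calibration offset, since the new cylinders will have different isotope values and the export probably still assumes the old ones.

- Compare Friday's gelatin with its accepted values. Offsets near 1.5‰ and 2‰ would account for your whole group.
- Normalise every run, including the earlier ones, against its own standards, using two points such as USGS40 and USGS41a. Keep gelatin as the independent check.
- Rerun two or three Friday goats alongside a few earlier ones. If Friday lacked suitable standards, rerun all eight, treating any gelatin correction as provisional.

Update the reference gas values in the software, and check anything else run since the change. Only revisit the herd idea if the difference survives a shared run.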